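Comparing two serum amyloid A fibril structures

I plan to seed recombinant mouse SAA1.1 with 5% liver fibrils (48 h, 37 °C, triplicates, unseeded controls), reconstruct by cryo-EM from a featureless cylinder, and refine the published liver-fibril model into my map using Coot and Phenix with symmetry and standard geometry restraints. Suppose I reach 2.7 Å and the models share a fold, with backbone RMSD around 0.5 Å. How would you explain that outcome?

My first question is whether starting from the liver model could manufacture the agreement. At poor resolution, refinement can retain its starting fold. Here, though, the map comes from a featureless cylinder, so it inherits nothing from those coordinates. A true 2.7 Å map should show the backbone path, separated strands and bulky side chains. A different fold or sequence register would fit visibly badly, and ordinary geometry and symmetry restraints wouldn't conceal that. The starting model might flatter the precise RMSD slightly, but it is unlikely to explain the shared fold.

Next I wonder whether I could simply be looking at the original seeds. They supply only about 5% of the protein, so they would dominate only if little recombinant protein assembled or particle selection strongly favoured them. Even 50% conversion would leave roughly ten times more new fibril than seed. SAA1.1 fibrillates readily, making this unlikely unless the reconstruction represents a rare class. The fibril yield and the fraction of fibrils with that morphology would make such a problem apparent.

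I would explain the outcome as templated growth: recombinant SAA1.1 adds to the liver fibril ends and adopts their conformation, reproducing the fold to about 0.5 Å. If the unseeded controls form different morphologies, that supports the seeds selecting a structure that these conditions do not favour spontaneously. I'd report that the reconstructed liver morphology can be propagated in vitro, giving its abundance in the seeded sample.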